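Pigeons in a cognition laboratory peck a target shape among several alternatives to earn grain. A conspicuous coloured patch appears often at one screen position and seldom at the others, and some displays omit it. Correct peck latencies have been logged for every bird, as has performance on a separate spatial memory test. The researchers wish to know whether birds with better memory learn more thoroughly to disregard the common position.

Adjust the correlation for each bird's capture, using the patch-free displays as baseline. To see why, let a bird have baseline latency b, lose time c to the patch, and learn to cancel a fraction k of that loss. Its expected latencies are:

Absent = b

Rare = b + c

Frequent = b + (1 − k)c

Hence C = Rare − Absent = c, while S = Rare − Frequent = kc. Even with identical k in every bird, S will correlate with memory, Y, whenever c does.

Regressing C out of both S and Y and correlating the residuals gives (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)]. Report this alongside rSY, with intervals. Error in Rare enters both scores, so estimate them from disjoint trials. Error in C leaves residual confounding, which favours a joint hierarchical model.

Split-half reliability, 2r/(1+r), rests on products of deviations, so a few birds extreme in both halves can dominate it. Recalculate it, and the correlations, without birds whose odd-even squared robust distance (minimum covariance determinant) exceeds 13.8. Only an association surviving both checks points to learning. This model is a simplification, so plot S against C in your flock.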